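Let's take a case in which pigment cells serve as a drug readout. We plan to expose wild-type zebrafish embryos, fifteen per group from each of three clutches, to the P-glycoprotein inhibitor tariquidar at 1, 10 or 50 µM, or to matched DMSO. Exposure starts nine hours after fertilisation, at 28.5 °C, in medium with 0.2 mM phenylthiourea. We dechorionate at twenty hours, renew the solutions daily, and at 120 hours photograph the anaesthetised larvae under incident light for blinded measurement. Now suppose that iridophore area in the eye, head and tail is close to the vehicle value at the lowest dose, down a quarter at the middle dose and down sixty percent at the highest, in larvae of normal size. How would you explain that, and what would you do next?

Phenylthiourea deserves a look because it alters pigmentation, but it inhibits tyrosinase, whereas iridophores reflect through guanine crystals and remain visible at 0.2 mM. It is also present in every group, so it cannot alone create a graded sixty percent loss. Tariquidar would have to potentiate it strongly, which is unlikely for a small, permeant molecule with little expected dependence on efflux. Normal larval size likewise argues against gross developmental delay.

The remaining issue is how far the readout identifies a mechanism. Reflective area can fall through fewer cells or fewer crystals per cell. Tariquidar also inhibits ABCG2 at micromolar concentrations, and related transporters carry pigment precursors, including guanine, in insects. The effect therefore need not run through P-glycoprotein.

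The result is best read as a real, dose-dependent reduction in iridophore pigmentation by tariquidar, with impaired purine transport and crystal formation as a reasonable working hypothesis. The next step is to count iridophores using pnp4a or tfec expression: normal numbers would indicate defective crystals, and reduced numbers defective development or survival. An unrelated P-glycoprotein inhibitor, the ABCG2 inhibitor Ko143 and disruption of abcb4 or abcb5 would then help identify the target.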